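When following benzene degradation in a nitrate-reducing enrichment, it is tempting to treat growth as progress and divide nitrite by 15, or about 10 allowing for biomass, to estimate benzene consumed. But in a mixed enrichment diluted to 2 × 10⁴ cells/mL in anoxic, vitamin-supplemented medium with 100 µM benzene at 25 °C, cells multiply quickly and nitrite reaches roughly 0.5 mM before any benzene is consumed. The conversion then suggests that a third to a half of the benzene is gone when none is.

At first, nitrate falls without nitrite accumulating. Nitrite then rises one-for-one with nitrate loss while benzene remains untouched. When benzene finally falls, nitrite keeps rising but more slowly, below one-for-one, for unknown reasons. Subtracting the early nitrite and converting the rest underestimates later consumption severalfold.

Cell density and bottle age also mislead. Dense cultures can have degraded nothing, and identically inoculated bottles can finish in under four weeks or not have started after a month.

Nicotinic, pantothenic and para-aminobenzoic acids decline first, then biotin and vitamin B12, and only then benzene. Other community members may grow on these additives before the likely degraders, mainly Peptococcaceae, increase. This explanation isn't established, and another electron donor could fuel the early phase while vitamins serve only as cofactors. Don't assume that omitting vitamins removes the background.

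This pattern is known for one enrichment in one medium, so don't treat 0.5 mM as a universal threshold. Whether it extends to other enrichments, dense or actively degrading inocula, or continuous reactors isn't established. Stoichiometric conversion remains reasonable where benzene is shown to be the only significant donor and nitrate reduction stops at nitrite.

Run a few benzene-free bottles with the same inoculum and medium, and assay nitrite colorimetrically in these and the benzene-fed bottles. If it rises similarly in both, treat it as background.

Measure benzene by gas chromatography, along with nitrate and nitrite, in the same replicate bottles. Plotting these against each other and grouping bottles by degradation stage works even when onset times differ widely. Look for the slowdown in nitrite that follows the one-for-one rise, and confirm that benzene loss starts there. Low nitrite per nitrate consumed does not by itself indicate degradation, since it also occurs at the very start.

Until you have measured benzene loss in a heavily diluted culture like this, report early growth and steadily rising nitrite as nitrate-reducing activity, probably with little or no benzene consumed, and do not convert that nitrite into benzene degraded.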